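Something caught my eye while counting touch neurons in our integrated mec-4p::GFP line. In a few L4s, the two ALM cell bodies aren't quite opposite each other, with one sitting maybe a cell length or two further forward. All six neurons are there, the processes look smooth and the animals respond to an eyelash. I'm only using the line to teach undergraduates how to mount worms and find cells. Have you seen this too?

A small offset like that is normal, and your line sounds fine for teaching. ALML and ALMR migrate backward independently during embryogenesis, so they don't always stop exactly opposite each other. Mounting adds to the effect, because a bend or slight roll can make one cell look further forward. With all six neurons present, smooth processes and a good touch response, there's nothing to fix.

It makes a nice example of natural variation for the students, and a few pointers will help them find the cells:

- The ALMs lie on either side in the front half of the body, ahead of the vulva, and send long processes toward the head. Students usually need to focus through the worm to see both.
- AVM lies ventrally in the front half and is easily mistaken for a misplaced ALM. Its process runs down into the ventral cord before turning forward.
- PVM lies in the back half, and the two PLMs are in the tail.

A 2% agarose pad with about 5 mM levamisole works well for mounting. Have them find the worm at 10x and switch to 40x to follow the processes, then sketch the ALM positions in a few straight animals and compare notes.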